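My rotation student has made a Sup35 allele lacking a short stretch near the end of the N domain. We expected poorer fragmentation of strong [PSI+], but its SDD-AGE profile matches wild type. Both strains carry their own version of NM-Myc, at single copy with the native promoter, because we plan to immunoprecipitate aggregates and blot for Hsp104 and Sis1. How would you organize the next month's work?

Spend the first part of it on strains without NM-Myc. The fragment can abolish a mutant's size shift despite all your precautions. This is known for one deletion in one variant and background, so your null could still be real.

1. Compare tracer-free wild type and mutant by SDD-AGE at matched protein levels. This decides what you can say about size.

2. For capture, insert a small epitope between M and C in full-length copies of each allele. Run these strains alongside the tracer-free pair, and proceed only if the direction and rough extent of any shift agree.

3. Calculate binding as co-captured chaperone / [captured Sup35 × (1 − s)]. Here s is the signal entering an SDS-polyacrylamide gel after heating in SDS at 53°C, divided by that after 100°C.

4. If the shift is slight or absent, give tracer-free cells 3 mM guanidine hydrochloride for about 12 hours, stopping short of curing. Wash it out and count seeds over time. With conversion unchanged, slower recovery, larger aggregates and more soluble Sup35 would support your fragmentation hypothesis.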